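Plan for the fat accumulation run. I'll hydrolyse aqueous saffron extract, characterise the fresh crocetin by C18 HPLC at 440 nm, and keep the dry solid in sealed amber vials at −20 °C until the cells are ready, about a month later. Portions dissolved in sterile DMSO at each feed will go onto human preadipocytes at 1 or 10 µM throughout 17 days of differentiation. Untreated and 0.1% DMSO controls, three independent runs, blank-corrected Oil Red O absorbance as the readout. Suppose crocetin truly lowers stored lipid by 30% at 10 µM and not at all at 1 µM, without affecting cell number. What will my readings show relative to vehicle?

Extracted Oil Red O tracks stored neutral lipid approximately in proportion, and with cell number unchanged, a drop in lipid per cell will carry through to the whole well. Comparing with 0.1% DMSO accounts for the solvent.

Will the crocetin still be the material I characterised a month earlier? Its polyene chain can oxidise or isomerise, but mainly with light, heat and air, especially in solution. A substantial fraction would have to disappear to blunt the response, which is unlikely for a dry solid sealed in the dark at −20 °C for a month. Even a 5% loss would leave 9.5 µM, and dissolving portions at each feed avoids an ageing stock. Storage should not change the result.

After normalising each of the three runs to its own vehicle wells, I expect readings of about 100% of vehicle at 1 µM and about 70% at 10 µM, with untreated wells close to vehicle. A vehicle absorbance of 0.60, for example, would correspond to roughly 0.60 at 1 µM and 0.42 at 10 µM.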